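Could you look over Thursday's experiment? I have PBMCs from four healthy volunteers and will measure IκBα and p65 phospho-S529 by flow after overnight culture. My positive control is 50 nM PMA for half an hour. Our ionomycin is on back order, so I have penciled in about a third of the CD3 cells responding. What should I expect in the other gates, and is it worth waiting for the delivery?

The usual approach is to scale expectations down from a PMA/ionomycin cytokine assay, but that applies a requirement for cytokine production to a much earlier event. PMA activates protein kinase C, which can drive IκB kinase without added ionomycin. Replace your one third with essentially all T cells, and go ahead on Thursday.

B cells should also shift as a whole. Monocytes are unlikely to move convincingly, so give each volunteer three tubes: vehicle, 50 nM PMA and 100 ng/mL ultrapure LPS. The LPS tube validates the monocyte gate and should leave lymphocytes unchanged.

After 30 minutes in a 37°C water bath, fix immediately, permeabilize with methanol and stain. Overlay each lineage on its own vehicle histogram, looking for lower IκBα together with higher S529 signal. If a sizable CD3 subset stays behind, examine your PMA stock, bath temperature and fixation first.

These expectations rest on limited donor data at one dose and time, so use your first sample to learn how far each peak moves.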